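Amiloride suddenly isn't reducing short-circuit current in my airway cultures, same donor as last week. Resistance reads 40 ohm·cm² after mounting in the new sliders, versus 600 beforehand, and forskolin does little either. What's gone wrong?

You most likely have an edge leak or a damaged monolayer from the new sliders. At 40 ohm·cm², the shunt prevents effective clamping of the epithelium, which would explain losing both responses.

Check that the sliders match your inserts and that the O-rings are seated, then mount a sister culture in the old sliders. If resistance and responses return, use those for now.

To distinguish a leak from damage, remeasure an affected insert on your original meter. A reading near 600 means a bad seal, while a low one suggests torn or crushed cells, so tighten less and fill both sides gently together.

If both slider types read low, redo the electrode offset and fluid resistance compensation with a blank insert before sacrificing more cultures.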